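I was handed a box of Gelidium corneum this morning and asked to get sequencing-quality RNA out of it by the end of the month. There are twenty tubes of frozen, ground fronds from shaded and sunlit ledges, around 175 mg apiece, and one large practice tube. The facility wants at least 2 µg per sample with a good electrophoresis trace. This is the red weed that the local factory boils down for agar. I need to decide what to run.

Most people would reach for CTAB and lithium chloride, imagining a column plugged with jelly. But polysaccharide is the wrong thing for me to choose on. Browns are the seaweeds that need CTAB, apparently because of their phenolics and alginate. Gelidium has less that interferes, so my bigger worries are RNases and losses during a long precipitation. Guanidine and a column should give me something like 10 µg a tube, whereas CTAB could leave a quarter of that or much less, putting me under the facility's minimum. I see no reason to pay for a special polysaccharide kit or bring out phenol.

Our ordinary plant column kit would do, but I can also make the buffer: 8 M guanidine hydrochloride with 20 mM MES and 20 mM EDTA. I will put 0.5 mL on the powder before it thaws and vortex for a minute. After five minutes at 15,000 g at room temperature, I will lift off the clear liquid, mix in the same volume of absolute ethanol and load a silica RNA column.

Loading and washing each take one minute at 8,000 g. The first wash is 400 µL of 3 M sodium acetate, and the next two are 500 µL of 70% ethanol each. Then I dry the column for five minutes at 13,000 g, elute with 20 µL of water and digest with DNase.

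This advice rests on little sampling, and my harvest may behave differently, so the practice tube goes first, in triplicate. Once the amount is adequate, the trace matters most, and I want 28S/18S at 1.0 or above. I would like absorbance ratios around 2, though I won't trust them under about 80 ng/µL. If Chondrus turns up next, I must test both chemistries, since that carrageenan producer can favour CTAB.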